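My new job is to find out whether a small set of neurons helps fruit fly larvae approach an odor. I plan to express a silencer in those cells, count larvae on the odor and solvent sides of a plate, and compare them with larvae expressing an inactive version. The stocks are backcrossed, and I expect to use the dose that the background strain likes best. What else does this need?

I can't assume my controls will like that dose. Even backcrossed controls can be weakly attracted, and I could mistake that for silencing. The active silencer strain might impair attraction by itself, which my planned comparison would miss, although background or batch variation could also be responsible.

So I'll add each silencer without a driver and test all three controls beside the background strain, raising the dose if any responds weakly. Once all are clearly attracted, I'll run the four genotypes together. I'll credit the neurons only if silenced larvae fall significantly below both the driverless active line and the driver with inactive silencer.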